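Keeping more sequencing reads ought to recover more genes, or so a bioinformatician would expect. Gentle trimming does suit the assembly program Trinity. SOAPdenovo-Trans, however, recovers far more after strict trimming, probably because residual errors disrupt the way it joins reads. Gentle trimming for both exaggerates the gap between them.

Microbiologists meet a similar difficulty when ranking soil bacteria by their output of iron-scavenging compounds. The standard succinate medium serves many strains well, but a strain that excels on glucose may appear to produce nothing. In each field, the default rewards whichever candidate already prefers it.

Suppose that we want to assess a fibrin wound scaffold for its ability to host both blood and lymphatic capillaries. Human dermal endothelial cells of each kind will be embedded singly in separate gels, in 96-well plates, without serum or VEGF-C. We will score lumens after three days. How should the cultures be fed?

Two kinds of cell are entering one assay, and conditions established for either may leave the other outside its working range. The convenient choice is the blood endothelial mixture of IL-3, SCF, SDF-1α, FGF-2 and insulin. It corresponds to gentle trimming or succinate, with lymphatic cells as the disadvantaged candidate. Their failure could be blamed on a sound scaffold.

In collagen, that mixture gives dermal lymphatic cells mostly cords, which appear to come apart. Four additional drugs promote tubes in both collagen and fibrin, although the evidence is largely visual and this particular scaffold needs its own check.

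Prepare Medium 199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2 and 40 ng/mL each of IL-3, SCF and SDF-1α. For lymphatic gels, add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin. Feed immediately after gelation and again at 48 hours. Include factors-only gels, and a drug-supplemented collagen reference, which should contain branched, open tubes by 72 hours.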